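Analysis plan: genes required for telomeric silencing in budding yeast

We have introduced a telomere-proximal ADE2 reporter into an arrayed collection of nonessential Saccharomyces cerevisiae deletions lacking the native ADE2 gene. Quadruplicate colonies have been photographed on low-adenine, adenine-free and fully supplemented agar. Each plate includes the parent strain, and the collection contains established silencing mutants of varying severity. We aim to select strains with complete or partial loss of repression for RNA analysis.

Selection will rest on colony size without adenine. We will use photographs in which a known mild mutant is distinguishable from the parent, and assign 1 for strong growth, 2 for intermediate growth, 3 for growth just above the parent and 4 for parental growth. Supplemented plates will identify sick strains.

All strains scoring 1 or 2 will advance. Colour will be recorded, but a red colony will not be excluded and pink colonies will receive no quota. Ranking by paleness should identify severe defects equally well, but it risks filling the remaining places with deletions that merely alter pigment. With pericentromeric ade6+ in fission yeast, intermediate growth is about fourfold richer in known silencing genes than intermediate colour.

That advantage has limited support and may not transfer to ADE2. Before fixing the list, we will therefore divide known silencing genes by total strains in each class of each readout, and reconsider if colour performs better. We will extend the cutoff if known genes continue into class 3, and confirm that mild mutants are included. Candidates will undergo deletion PCR and RT-qPCR of native silenced transcripts.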